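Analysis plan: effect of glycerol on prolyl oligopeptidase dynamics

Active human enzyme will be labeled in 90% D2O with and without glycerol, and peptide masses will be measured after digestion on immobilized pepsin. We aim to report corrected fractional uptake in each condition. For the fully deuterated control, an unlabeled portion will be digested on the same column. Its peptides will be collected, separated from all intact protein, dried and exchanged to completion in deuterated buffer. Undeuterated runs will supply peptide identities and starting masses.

Control preparation needs extra care when intact human prolyl oligopeptidase is held in 6 M guanidine near neutral pH, because specific peptides containing proline and alanine are then lost. That situation calls for controls with and without an active-site inhibitor. In this study, digestion comes first, and the material being deuterated contains no intact enzyme. Whether the loss reflects self-cleavage, aggregation or altered digestion, the step in which it arises is absent. One control preparation is therefore sufficient.

1. We will build the peptide list from the undeuterated runs and record each peptide's centroid mass, m0.
2. We will dissolve the dried peptides at the samples' deuterium fraction of 90% and allow exchange to finish. Matching the fraction lets it cancel in the correction.
3. We will quench the control and pass it through the same flow path, at the same temperature and with the same gradient as the samples, so that it loses label under comparable conditions. Its centroid for each peptide will be recorded as mFD.
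4. We will inspect the spectra for adequate signal and overlapping envelopes, as in any exchange experiment, and record the sample centroid, mt, at each labeling time.
5. We will calculate corrected fractional uptake as (mt − m0)/(mFD − m0). The same mFD will serve both conditions, because they share the same peptides and analytical workflow.
6. We will compare uptake with and without glycerol for each peptide and time point, reporting replicate variation alongside each difference. Any peptide without a usable control spectrum will be marked and compared uncorrected.

An inhibitor would have no intact enzyme to act on in this control. We will proceed with the single peptide-based preparation and the standard correction.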